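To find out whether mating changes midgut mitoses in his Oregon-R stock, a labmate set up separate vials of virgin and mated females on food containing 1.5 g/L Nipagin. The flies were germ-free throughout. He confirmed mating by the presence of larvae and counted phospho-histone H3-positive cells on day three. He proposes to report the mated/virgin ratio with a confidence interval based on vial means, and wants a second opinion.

The usual first move is to compare the groups directly, and here that is right. The comparison can mislead when microbes form a slime on virgin food, stimulating stem cells in the controls and masking the effect of mating. His flies were germ-free throughout, so there were no microbes to do this, and he has no reason to add Nipagin. He should go ahead with vials as replicates, show the absolute counts beside the ratio and its interval, and state the conclusion for germ-free females on day three.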